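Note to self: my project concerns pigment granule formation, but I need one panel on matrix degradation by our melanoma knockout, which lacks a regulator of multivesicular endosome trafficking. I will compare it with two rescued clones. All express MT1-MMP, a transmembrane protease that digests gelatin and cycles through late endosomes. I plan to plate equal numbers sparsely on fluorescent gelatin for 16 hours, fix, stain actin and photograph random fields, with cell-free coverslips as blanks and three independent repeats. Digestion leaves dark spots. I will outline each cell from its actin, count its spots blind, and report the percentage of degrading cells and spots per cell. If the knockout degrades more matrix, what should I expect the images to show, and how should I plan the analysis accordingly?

Your scoring assumes that extra digestion appears as extra separate spots beneath the cell responsible. That would hold if the knockout simply built more invadopodia and stayed still, so it is worth asking where the protease and the cell will be over 16 hours.

A cell moving at a modest 5 µm an hour travels 80 µm, a couple of cell widths. Invadopodia last minutes to hours, but their holes are permanent, so the final actin outline may miss much of the record. Spots also merge once the thin gelatin is used up locally, which can make a stronger degrader score fewer of them.

The mutation adds a more specific problem. MT1-MMP is anchored in a membrane, which seems to confine it to the cell, but multivesicular endosomes can sort it onto internal vesicles and release those as exosomes with the catalytic domain facing outward. If losing your regulator favours secretion over lysosomal destruction, active protease could land on gelatin the cell never touched. A 100 nm vesicle diffuses at a few square micrometres per second, covering roughly 100 µm in ten minutes unless it sticks. Vesicles caught nearby would give a speckled halo, while those travelling further would pepper or dim the open field. The direction of that trafficking change is unknown, but your outlines would discard this signal, and the rescued clones could not reveal the omission.

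Coating defects could mimic scattered spots, but they should appear equally on your blanks. Overlap between neighbours matters little if you stop assigning holes to individual cells.

If the knockout degrades more, I think it more likely than not that much of the excess will lie outside the actin outlines, possibly with little change underneath. Make the main readout degraded area across the whole field divided by cell number, reported separately inside and outside the outlines and compared across your three repeats. Keep exposure fixed and set the threshold from the cell-free coverslips, since local background subtraction could erase diffuse loss. Describe any outside signal as degradation beyond the cell footprint, because fixed images cannot firmly separate vesicles from migration.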